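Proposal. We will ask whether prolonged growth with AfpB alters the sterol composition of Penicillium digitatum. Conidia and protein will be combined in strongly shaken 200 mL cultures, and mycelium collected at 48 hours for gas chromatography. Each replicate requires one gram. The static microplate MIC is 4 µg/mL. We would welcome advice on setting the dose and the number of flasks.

Review. The only potency figure available comes from a different format from the one that will supply the samples. Inhibitory thresholds can shift when an assay is scaled up, because much besides size changes, so arithmetic on the original figure is an unsafe way to choose a dose.

In this case the shift is towards much greater potency in flasks. That is an empirical fact without an established mechanism. A customary tenth or fortieth of the MIC would probably produce no mycelium, and hence no sterol profile.

Expect growth to fail near MIC/60 and to fall by about 95% near MIC/130. The proposal should include a dose-finding stage that reproduces the production cultures in every respect. Begin with untreated flasks and a twofold series from MIC/16 to MIC/1,000, and extend it until partial growth is bracketed, since no moderately inhibitory dose is established. Select the dose by weighed yield and reproducibility. Flask numbers then follow: at 0.05 g each, a gram takes twenty. Finally, confirm that the treated-to-control biomass ratio in production matches the pilot.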